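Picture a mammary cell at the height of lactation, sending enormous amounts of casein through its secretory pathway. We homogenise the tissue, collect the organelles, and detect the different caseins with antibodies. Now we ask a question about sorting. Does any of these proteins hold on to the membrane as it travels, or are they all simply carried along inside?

Your instinct will be carbonate at pH 11.2. Here it leaves luminal protein behind, even with saponin, DTT and molar KCl, and that residue can float as though bound. Instead, open the organelles with 0.1% saponin while dismantling their casein micelles at pH 7.4 with 20 mM EDTA, 150 mM NaCl, 5 mM DTT and 0.3% Tween 20. After half an hour in the cold, pellet, wash and float the membranes. In rat, β-casein leaves while some αs1-casein stays. The evidence is qualitative, so always verify that soluble protein disulfide isomerase leaves too.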